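A zoologist would naturally assume that a detached millipede leg has no fluid pressure, and that elasticity must be what straightens it after bending. Yet its narrow base probably traps fluid, which bending pressurises. Elasticity gets credit for hydraulic work.

A mouse geneticist likewise trusts a genetic stop signal to keep a toxin receptor out of bystander liver cells. Yet weeks of toxin can scar livers in which that stop remains, possibly because it leaks slightly across a huge cell population.

In both cases, something presumed eliminated seems to persist at a level that matters.

**Exercise**

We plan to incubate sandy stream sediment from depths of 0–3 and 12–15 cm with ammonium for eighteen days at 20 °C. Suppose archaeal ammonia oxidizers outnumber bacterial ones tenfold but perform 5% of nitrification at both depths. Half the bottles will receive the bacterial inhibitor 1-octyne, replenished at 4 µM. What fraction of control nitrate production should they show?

**Solution**

Answering 5% takes an intended shutdown for a complete one, although any remainder adds to the measurement. Octyne corresponds to the detachment or the stop signal, and continuing bacterial activity to the trapped fluid or stray receptor. If bacteria keep 30% of their activity, then, ignoring growth, the fraction is 0.05 + 0.30 × 0.95, or about a third.

Be prepared for well over 5%. Limited evidence suggests that sediment bacteria can retain from a tenth to over half their activity under replenished octyne, for unknown reasons. Weaker inhibition near the surface can also create a false depth trend. Add acetylene and no-ammonium bottles, and measure both groups' amoA genes initially and finally. If bacteria grow under octyne while nitrate accumulates, fit all treatments jointly to estimate inhibition separately at each depth.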